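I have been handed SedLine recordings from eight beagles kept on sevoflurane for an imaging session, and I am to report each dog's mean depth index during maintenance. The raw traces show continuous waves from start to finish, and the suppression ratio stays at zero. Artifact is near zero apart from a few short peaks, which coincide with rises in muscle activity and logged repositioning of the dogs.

Ordinarily I would drop the flagged epochs, a habit that can understate depth when the monitor labels nearly flat EEG as artifact. That sometimes happens in motionless, heavily suppressed dogs, notably on high doses of sevoflurane. Low artifact alone would not reassure me, because heavy suppression can also go unflagged. These traces, however, are continuous throughout and the suppression ratio is zero, so there is no suppression to lose. The muscle activity and the log point to movement. I will exclude those peaks as usual, note the time removed, and average the rest for each dog.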